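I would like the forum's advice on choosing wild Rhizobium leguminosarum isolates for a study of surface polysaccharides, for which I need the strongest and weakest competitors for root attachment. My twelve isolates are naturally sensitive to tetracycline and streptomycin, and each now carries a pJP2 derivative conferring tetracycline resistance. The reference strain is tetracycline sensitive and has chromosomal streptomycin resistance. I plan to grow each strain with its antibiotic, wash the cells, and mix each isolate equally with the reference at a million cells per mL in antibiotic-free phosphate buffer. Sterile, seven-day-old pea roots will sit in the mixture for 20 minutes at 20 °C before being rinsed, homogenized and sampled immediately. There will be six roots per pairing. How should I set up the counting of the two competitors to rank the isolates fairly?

The natural method is to plate each homogenate separately on tetracycline for the isolate and streptomycin for the reference. It is fair provided that differences in colony counts reflect attachment rather than the markers or recovery.

Plasmid loss could make a good competitor look poor, but pJP2 is stabilized, the cultures are grown under selection, and 20 minutes in buffer allows essentially no division. That short exposure, followed by immediate sampling, also prevents growth differences from masquerading as attachment. Washing deals with antibiotic carryover.

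Colonies of the wrong strain could inflate a count, but each competitor is sensitive to the other's drug and the roots are sterile. Spontaneous resistance and plasmid transfer should be far too rare here to alter the ranking.

Isolates might differ in plating efficiency, or in viable cells per unit of optical density. Counting the starting mixture on the same selective media cancels consistent differences of either kind. Any effect of the reference's marker is shared by all twelve pairings. Clumping is less easily dismissed, since polysaccharide-rich cells might stay together after attachment and yield too few colonies.

Ordinary dual selective plating is therefore the right plan. Plate serial dilutions of each starting mixture and each identically rinsed and homogenized root on TY agar with each antibiotic separately, and incubate at 28 °C until counts stop rising. For each root, divide the recovered isolate-to-reference ratio by the input ratio and take the logarithm. Rank the isolates by the mean of their six values, with confidence intervals, treating roots rather than plates as replicates.

This is very likely to separate strong from weak competitors if they differ substantially, although neighboring ranks may remain unresolved. The one precaution is to check microscopically that homogenization disperses the cells of the isolates finally chosen.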